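In Drosophila ovaries carrying actin-Gal4, UAS-GFP and tub-Gal80 for MARCM, some follicle cells show apparently leaky GFP from stage 6 onward. Counting every green cell as homozygous mutant therefore risks including non-mutant cells, which would make a phenotype look weaker or less penetrant.

One possible explanation is that actin-Gal4 becomes too strong for Gal80 to repress. Another is that Gal80 expression falls or becomes patchy. Neither is established, and the following advice holds either way.

Stage each egg chamber first, and score MARCM clones only from the germarium through stage 5, alongside control clones. This is a workable limit, although it isn't established that early stages are entirely free of leak.

For stage 6 and later, mark clones by loss of ubiquitin-driven nuclear GFP or RFP. This avoids relying on Gal80 and is workable at stages 9–10, though not shown to be more accurate overall.

Neither marker loss nor lost antibody staining confirms genotype. Pipetting damage creates false clones that lose the marker and some other proteins, mimicking a mutant phenotype. For these later stages, separate ovarioles gently with needles and pipette only after fixation, using 1000 µl tips. This reduces damage without eliminating it.

Exclude patches with condensed DNA staining and diffuse nuclear signals, though how many false clones this catches is unknown. False clones often look healthy, so also suspect patches with residual marker or dimmed adjacent nurse cells. Look for a twin spot, the brighter sister clone, outside the polar and stalk cells, which are naturally brighter. To learn what damage looks like, examine identically handled ovaries that cannot form clones.

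If you need MARCM at later stages, first count green follicle cells by stage in experimental flies and in controls lacking only FLP. Match Gal80 copy number, since a second copy could hide leak. Use identical heat shock, temperature, gentle dissection, staining and imaging. If controls stay dark while experimental flies show clones, you can score that stage by GFP. If controls contain green cells, GFP alone is unreliable at that stage. This shows whether and when your stocks leak, but not why.

The problem is known in one set of actin-Gal4/tub-Gal80 stocks, in fixed ovaries with antibody-amplified GFP, and it may not affect every stock. The stage 6 limit isn't established for other drivers, Gal80 insertions, tissues or unamplified GFP, and it does not apply to clones marked without Gal4.

Count green cells as mutant before stage 6, and at later stages where your FLP-free controls stay dark. Otherwise, leave those stages out or mark the clones independently of Gal4.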